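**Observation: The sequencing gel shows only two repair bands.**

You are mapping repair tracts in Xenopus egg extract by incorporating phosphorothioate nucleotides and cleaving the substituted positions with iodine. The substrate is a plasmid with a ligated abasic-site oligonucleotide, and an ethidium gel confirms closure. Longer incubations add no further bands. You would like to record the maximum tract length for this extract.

**Likely cause:** Ligated circles are relaxed, which can hide tracts beyond two nucleotides in egg extract with any readout. Ethidium gels barely distinguish relaxed from supercoiled closed circles.

**Remedy:** Incubate half your plasmid with gyrase and ATP at 37°C for about three hours, and mock-treat the other half. Phenol-extract, precipitate and verify supercoiling on a chloroquine gel, then map both together. Longer tracts may predominate after supercoiling, although the supporting evidence is sparse. Until you have compared them, describe your two bands as the result for this sequence on relaxed DNA.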